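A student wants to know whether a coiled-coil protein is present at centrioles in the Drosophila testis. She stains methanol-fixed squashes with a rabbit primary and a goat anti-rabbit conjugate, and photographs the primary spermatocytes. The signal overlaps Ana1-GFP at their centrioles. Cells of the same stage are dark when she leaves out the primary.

**1. When would a goat secondary be a poor choice for fly centrioles?**

It is risky in mature sperm, where most goat and donkey IgG conjugates label the centriolar region by themselves. That stage calls for chicken IgY or VHH nanobodies.

**2. Does that concern apply here?**

No. She is examining spermatocytes, where this binding has not been seen, and her blank control comes from the stage she is scoring.

**3. How should she proceed?**

She should keep her goat conjugate and read the overlap as evidence of centriolar localization, with routine validation of the primary.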